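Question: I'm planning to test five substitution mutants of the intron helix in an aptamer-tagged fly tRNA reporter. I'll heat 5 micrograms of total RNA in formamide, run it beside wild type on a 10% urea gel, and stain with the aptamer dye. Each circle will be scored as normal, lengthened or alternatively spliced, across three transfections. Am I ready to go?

Best answer: Look at what your categories claim. They describe sequence, but you're measuring speed through a mesh, which also responds to shape. Closed strands may stay partly folded or refold after heating. Since your substitutions remain inside the circles, a correctly cut mutant could score as "lengthened" in every transfection.

A handful of base changes can slow a circle of this kind while its junction stays identical, and a doublet can contain just one junction sequence. Conformation or modification probably accounts for both, though that is unproven.

Change your gel categories to "comigrating", "shifted" and "doublet". Save RNA for RT-PCR with divergent primers, and sequence the junctions of wild type and every shifted mutant, with several clones for doublets. Until those reads are aligned to their precursors, don't write even "consistent with altered cleavage".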